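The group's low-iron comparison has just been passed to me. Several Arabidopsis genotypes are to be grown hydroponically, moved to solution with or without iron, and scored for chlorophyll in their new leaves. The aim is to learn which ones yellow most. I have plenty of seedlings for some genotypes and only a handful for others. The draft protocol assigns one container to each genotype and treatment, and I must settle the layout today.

I should give every plant 400 ml of its own, with normal manganese and zinc, and replicate by container. Putting all available seedlings together would leave my plentiful genotypes with less of both metals per plant. That matters because the uptake system induced by iron shortage imports them too, and they probably account for part of the yellowing. Crowded lines would stay greener and I might call them tolerant. Crowding everything equally, or diluting both metals, would just weaken the symptom I want. As the evidence is slim, I'll check chlorophyll across a few densities first.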